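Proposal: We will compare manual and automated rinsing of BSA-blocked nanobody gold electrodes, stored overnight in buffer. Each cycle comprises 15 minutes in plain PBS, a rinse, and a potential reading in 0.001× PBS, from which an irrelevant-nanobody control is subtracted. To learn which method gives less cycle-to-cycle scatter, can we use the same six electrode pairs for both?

Review: Reusing the pairs means relying on one reference through many exposures, and a reference altered by the procedure can pass for a result. In mice, an unfamiliar injection can increase water drinking, probably through stress, and so lower sucrose preference while sucrose intake barely changes.

The corresponding hazard for these electrodes is that protein contact can raise the control's potential despite blocking, leaving a false signal after subtraction. That requires a protein-containing sample, however, and your cycles use only PBS. Any disturbance from rinsing itself is part of what you want to measure.

Go ahead with ordinary buffer storage and the same six pairs. Balance the order of the two methods, subtract the controls as proposed, and compare the scatter within each pair.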